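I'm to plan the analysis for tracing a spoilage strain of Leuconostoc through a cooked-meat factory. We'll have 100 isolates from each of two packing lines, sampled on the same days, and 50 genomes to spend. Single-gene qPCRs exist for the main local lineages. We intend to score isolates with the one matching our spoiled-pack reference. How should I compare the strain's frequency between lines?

Both numerators depend on one identifying feature, and such counts omit whichever forms lack it. Mass spectrometrists meet this when a search for RNA-linked peptides misses the largest class because it carries an unlisted extra phosphate.

My primers are an equally narrow query. If one line harbours a branch of the clone without the marker, that line will look falsely clean. Listeria's clonal complex 9 marker, lmo1118, does vary in presence among near-identical isolates. In Leuconostoc I can only suspect it.

So my table needs three categories: candidate, clearly another lineage, and unassigned. Only the second gets ruled out. I'll calibrate cycle threshold cutoffs on known isolates at matched DNA input, run negatives through the other assays, and sequence the species-confirmed leftovers plus positives from both lines. Genome-wide matches among the leftovers would expose misses, and I'll include them in each line's estimate before comparing.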